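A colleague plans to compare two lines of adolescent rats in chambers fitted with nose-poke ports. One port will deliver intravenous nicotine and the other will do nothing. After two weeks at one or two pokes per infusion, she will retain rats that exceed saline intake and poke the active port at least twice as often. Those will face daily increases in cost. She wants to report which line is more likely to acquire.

The plan answers which line acquires early, but her conclusion would be broader than that. Among adolescent rats pressing levers for nicotine, some take considerable drug without a reliable preference and then discriminate as the cost climbs. Counting them narrows the gap between spontaneously hypertensive and Wistar rats. The pattern isn't established for her ports and lines, and her exclusion would prevent her from seeing it.

I recommend also advancing rats with substantial intake that fail only the port ratio. She should choose the intake cutoff and escalation scoring window now, starting the cutoff from the upper 95% confidence limit of the saline mean and adjusting for her setup. Retained rats that reach 2:1 become late acquirers and contribute demand data.

She can then compute the difference between lines in percentage acquiring, once without crediting late acquirers and once crediting them. An unchanged difference means the rule doesn't affect that comparison. A smaller one isn't necessarily truer, since only failures got another chance. I would approve the plan with both counts and whole-cohort intake added.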